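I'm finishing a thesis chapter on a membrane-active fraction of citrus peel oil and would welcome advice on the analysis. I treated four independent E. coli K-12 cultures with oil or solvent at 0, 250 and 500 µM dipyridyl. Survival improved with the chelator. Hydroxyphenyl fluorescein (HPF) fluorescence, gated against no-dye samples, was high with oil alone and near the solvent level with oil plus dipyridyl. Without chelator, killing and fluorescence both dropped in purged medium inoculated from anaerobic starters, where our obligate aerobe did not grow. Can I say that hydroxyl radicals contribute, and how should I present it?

Yes, your data support the usual reading. Dipyridyl misleads when it fails to suppress radicals during treatment. With a membrane-active compound it can even raise the signal, DNA damage and killing while appearing harmless alone. Experience differs between compounds and laboratories, which is why one looks at the co-treated cells. Yours lost their signal, and removing oxygen gave the same answer, so go ahead and write it up.

1. Work out the log kill for every culture as log10(viable count with solvent / viable count with oil), taking both counts from the same dipyridyl concentration.
2. Quantify rescue by subtracting the log kill at 250 or 500 µM from that culture's log kill without chelator. Give the mean and confidence interval, with the four cultures as your replicates.
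3. Report the percentage of HPF-positive cells in all six conditions, using the same gating rule throughout. Put this panel next to the survival panel so that examiners can see signal and killing fall together.
4. Show the aerobic and anaerobic results in a third panel, each calculated against its own solvent control. Describe the starters, the purging and the obligate aerobe control in your methods.
5. State how much killing remains with chelator and without oxygen. Any remainder may reflect direct membrane damage, although these measurements do not identify its cause.

For the conclusion, you could write: "Iron chelation and oxygen removal each reduced both HPF fluorescence and killing, supporting a contribution of hydroxyl radicals to the activity of this fraction in air."

Add a sentence acknowledging that HPF also responds to some other oxidants, and confine the claim to the strain, dose and growth phase you used. You need no further experiment to make that claim.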